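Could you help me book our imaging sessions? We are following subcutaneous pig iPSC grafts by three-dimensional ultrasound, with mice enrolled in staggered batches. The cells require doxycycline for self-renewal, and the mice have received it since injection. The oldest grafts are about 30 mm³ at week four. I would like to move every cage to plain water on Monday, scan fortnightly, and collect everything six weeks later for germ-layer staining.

Keep each mouse on doxycycline until its own graft approaches 10 mm across, within your humane limits. On ultrasound, that is roughly 500 mm³ for a sphere. Your largest grafts are only about 4 mm across and may still depend on the transgenes, so six weeks on plain water could leave too little to stain.

Continue 2 mg/mL in the water and budget around seven weeks from each batch's injection. As each animal qualifies, withdraw the drug and book daily measurements. Fortnightly scans could miss the useful window, since nearly 90% of the volume can disappear in a week.

Collect on day seven. Bring that forward if the diameter halves or drops to 5 mm, corresponding to one eighth of the starting volume or about 65 mm³. Lineage markers can already be present, so pair histology with βIII-tubulin, smooth muscle actin and SOX17 staining, colocalized with a pig-specific marker.

Evidence for this timing is slim. Use the first batch's curves to adjust later bookings.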